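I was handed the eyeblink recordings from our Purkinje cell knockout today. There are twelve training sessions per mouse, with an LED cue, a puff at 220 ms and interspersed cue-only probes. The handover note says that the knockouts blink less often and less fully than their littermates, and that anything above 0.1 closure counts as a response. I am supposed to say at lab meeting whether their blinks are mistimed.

A quick average could make me call these mice late when they have merely learned less. Random lid flickers clear 0.1 too, and they would fill more of the knockout sample. Supposing a quarter of detections were flickers averaging 300 ms, a true 140 ms onset would shift by 0.25 × (300 − 140), or 40 ms. Peaks could drift as well.

So I will first plot size against latency for probes with quiet baselines, using day one and cue-free stretches to see what chance looks like.

My main fit, for onset and then peak, will be `latency ~ genotype + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`. I must not center amplitude per mouse or genotype, which would preserve the very bias I am worried about. I also need overlapping sizes, and a spline if the trend bends.

Next I will pick a cutoff above the flickers, blind to genotype, and recheck latencies and each mouse's coefficient of variation. A delay among big, equally sized blinks would persuade me. My slides will show frequency, size, and both adjusted and unadjusted timing with confidence intervals, since adjusting might absorb a real effect.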